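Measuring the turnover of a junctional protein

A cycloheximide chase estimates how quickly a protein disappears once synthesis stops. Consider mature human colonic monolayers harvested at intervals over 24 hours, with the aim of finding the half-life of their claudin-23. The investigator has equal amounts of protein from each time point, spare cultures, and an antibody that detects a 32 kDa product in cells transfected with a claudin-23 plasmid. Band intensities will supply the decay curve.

Establish which band is the native protein before measuring any decay. Run the colonic cells with a non-silencing control and two independent claudin-23 knockdowns, matched for differentiation, and image the intact membrane from 15 to 250 kDa. Select the bands that weaken with both knockdowns, regardless of mass.

The transfected sample demonstrates antibody recognition but does not locate the endogenous protein. Colonic claudin-23 can migrate near 130 kDa, probably because it remains in an oligomer in SDS. A measurement box drawn at 32 kDa may then contain only background, giving a meaningless half-life. The high position has narrow experimental support and must be checked under the protocol used for the chase.

Next, normalize the validated signal to total protein and divide by its value at time zero. If decay is exponential, fit ln(fraction remaining) = −kt and calculate the half-life as ln(2)/k. Keep lysis, reduction and heating constant, and report them with the observed mass. For a high band, note that signal loss could reflect disassembly as well as degradation.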